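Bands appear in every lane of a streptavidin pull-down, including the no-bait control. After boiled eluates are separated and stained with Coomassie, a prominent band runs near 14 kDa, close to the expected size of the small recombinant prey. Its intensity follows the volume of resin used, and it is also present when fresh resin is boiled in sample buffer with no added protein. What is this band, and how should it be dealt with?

The band is almost certainly streptavidin from the resin. Streptavidin is a tetramer, and usually only some subunits are covalently attached to the beads, so boiling in SDS releases the others as monomers of about 13 to 14 kDa. Its appearance with fresh resin alone rules out the prey or a sample contaminant as the source.

The best fix is to elute without boiling the beads. For an SBP-tagged bait, use two or three bed volumes of 2 to 5 mM biotin in buffer at pH 7.5 to 8 for 15 to 30 minutes. Remove all the beads, ideally with a spin filter, and only then heat the eluate in sample buffer.

A biotinylated bait will not come off with biotin under mild conditions, so release the prey instead. Try 0.1 M glycine at pH 2.5 for 5 minutes and neutralise with a tenth volume of 1 M Tris pH 8.5, or use 1 M NaCl if binding is mainly electrostatic. Sample buffer at room temperature for 10 minutes also releases most prey with far less streptavidin. Boil the leftover beads and run them separately, bearing in mind that only a blot will show whether prey remains under that band.

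If boiling is unavoidable, detect the prey by western blot with an antibody against it or its tag, and use the least resin that captures the bait. A Tris-Tricine gel may separate the two if they differ by a couple of kilodaltons. If Coomassie is essential and they still overlap, put a larger tag on the prey or couple the bait directly to NHS-activated resin. NeutrAvidin is unlikely to help because its subunits are a similar size.

The existing gels cannot show whether the prey bound, since streptavidin could be hiding it. On the repeat, run prey input, resin alone, bait alone and prey without bait beside the complete reaction. Real binding gives a band enriched only when both bait and prey are present.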